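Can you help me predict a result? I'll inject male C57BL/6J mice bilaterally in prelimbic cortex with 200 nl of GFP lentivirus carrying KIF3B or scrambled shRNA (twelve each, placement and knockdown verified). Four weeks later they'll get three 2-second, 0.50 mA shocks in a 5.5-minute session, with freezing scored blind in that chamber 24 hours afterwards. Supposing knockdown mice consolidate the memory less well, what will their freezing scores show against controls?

Knockdown mice should freeze less than scrambled controls at 24 hours. As a rough illustration, controls might freeze for 40 to 60 percent of the test and knockdowns for 25 to 40 percent, depending on the deficit.

Freezing reflects how well the mouse remembers that the chamber predicts shock, and three 0.50 mA shocks usually leave room to see a decrease. Could altered movement or anxiety distort this? Hiding the deficit would take a substantial increase in immobility, which is unlikely from a small, local prelimbic knockdown, and pre-shock behavior in your training session would reveal it. Expect similar freezing during training, with the groups separating the next day.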